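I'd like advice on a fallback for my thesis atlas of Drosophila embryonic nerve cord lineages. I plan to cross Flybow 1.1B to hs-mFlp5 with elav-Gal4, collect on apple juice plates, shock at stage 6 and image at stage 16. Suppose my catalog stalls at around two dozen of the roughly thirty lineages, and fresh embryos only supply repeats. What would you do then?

Notice that every embryo gets its one chance of labeling at the same age, while the cells you want appear over several hours. If a method catches cells only in a particular state, repeating it keeps returning those that were in that state at about the right time. The catalog levels off before it is complete.

In your embryos, the switch appears to occur once a neuroblast has delaminated, often after its first division. You therefore can't count on inheritance from the neuroectoderm. Check your gaps against NB2-4, NB3-3, NB4-3, NB4-4, NB5-4 and NB6-4, the late lineages that an early shock rarely supplies.

Before screening more, split your one-hour collections into two cohorts. Shock one at stages 5–8, about 2.5–3.5 hours after laying at 25°C, and the other at stage 11, about 6–7 hours. Start each with 28 minutes at 37°C, then cool to 14.5°C to curb further recombination. Use the second cohort for late lineages only, because early ones will already have unlabeled progeny. These windows are workable rather than proven optimal, and NB5-5 may still elude you. Expect first-born neurons to be absent from many clones in either case, and use DiI for any atlas entry that must be complete.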